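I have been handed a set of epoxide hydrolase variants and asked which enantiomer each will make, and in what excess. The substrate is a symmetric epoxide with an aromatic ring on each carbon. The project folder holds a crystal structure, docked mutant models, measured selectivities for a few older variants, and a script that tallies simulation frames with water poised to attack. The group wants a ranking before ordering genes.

I should compare the two competing transition states in a large density functional theory cluster model. The aromatic rings are the reason. Simulated water stops about 2.8 Å from carbon, while the transition state lies near 2.4 Å, where the deciding clashes and orbital alignment seem to emerge. The script could therefore perform at chance even when fully converged, and substrate symmetry won't rescue it.

Here is my order of work.

1. I'll shortlist as many variants as the budget allows, discarding none because of frame tallies.
2. For each, I'll cut out 300–350 atoms covering substrate, water, catalytic residues and pocket lining. I'll protonate according to the mechanism, cap severed bonds with hydrogens and freeze selected boundary atoms.
3. I'll optimize the reactant complex and both transition states at B3LYP-D3(BJ)/6-31G(d,p), trying alternative substrate orientations.
4. At that level I'll obtain frequencies, zero-point energies and SMD solvation with dielectric constant 4, then add both corrections to 6-311+G(2d,2p) single points.
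5. I'll take ΔΔE as the unwanted transition state's energy minus the wanted one's, giving enantiomeric excess ≈ tanh(ΔΔE/2RT).
6. I'll favor large positive gaps, checking the barrier from the reactant complex so that I don't recommend a selective but sluggish enzyme.

The parent and known variants of both preferences go first, because support for this method is narrow and retrospective. It must get the reversals right, and its errors will define what I call a tie.

I'll also inspect each transition state for side-chain clashes, ring hydrogens within about 2.7 Å of the attacking oxygen, and attack angles strained away from roughly 145°. The dihedral between the epoxide C–C bond and the attacked carbon's ring should ideally approach zero. These features help explain a result, but energies set the ranking. With errors of several kJ/mol likely, I'll report direction more confidently than magnitude.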